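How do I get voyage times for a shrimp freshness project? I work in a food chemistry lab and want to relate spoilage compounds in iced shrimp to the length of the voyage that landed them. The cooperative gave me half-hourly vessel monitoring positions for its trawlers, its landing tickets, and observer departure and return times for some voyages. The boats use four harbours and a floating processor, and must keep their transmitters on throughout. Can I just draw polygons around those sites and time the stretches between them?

Only if reporting near those sites is nearly complete. Transmitters go quiet despite the rules, and something like one voyage in eight can lack a port position at one end. A missed call can more than double an apparent voyage, while discarding flagged voyages loses their samples.

1. Tabulate gaps by length and location. Remove positions implying more than 14 knots.

2. Give every site, including the processor, a zone, and mark provisional boundaries at crossings. Use a radius of 10 nautical miles where boats approach only to call, and shrink it where they fish or pass by.

3. Recover hidden calls, which matters most. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to the site before and after the gap and v is transit speed. Split if the boat disappears inbound, reappears outbound and had time to stop. At exposed sites, also use speed to distinguish stopping from passing. Tune thresholds for each site against known voyages.

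4. Match tickets by vessel, dates and fishing area to identify missing ports. If reaching a ticket's port requires an impossible speed, use the port nearest the last position.

5. Extend voyages to the dock. For small zones, add distance divided by speed. For large ones, add the mean dock-to-boundary time from gap-free tracks, by site and direction. Otherwise a 10-mile zone costs roughly an hour and a half at each end. Avoid splitting long gaps midway, which counts dock time as sea time.

6. Drop voyages of about four records or fewer, which are usually repeated boundary crossings.

Finally, compare with the observer times, allowing about two reporting intervals. Plot disagreements, since observers also make mistakes, and inspect unusually long voyages, especially those with gaps over four hours. The gain over plain polygons is not well established, so check both against your observers. Half-hourly data cannot reliably time voyages under about 200 minutes, and gaps also shorten measured distances.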